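A hasty reader of X-ray scattering from muscle embedded in Technovit 9100 resin might decide that it lacks collagen and has unusually crowded filaments. Both conclusions would be wrong. Processing shrinks the filament lattice and can erase the collagen signal, though how it does the latter is unknown. Features acquired during preservation are easily credited to biology.

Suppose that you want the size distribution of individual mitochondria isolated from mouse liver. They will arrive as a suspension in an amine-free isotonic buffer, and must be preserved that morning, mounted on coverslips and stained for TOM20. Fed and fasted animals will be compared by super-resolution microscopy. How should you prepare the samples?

Here too, a native dimension must survive chemical handling, although the route to error differs.

| Part | Muscle | Mitochondria |
|---|---|---|
| Treatment | Resin processing | Fixation in suspension |
| Measurement | Filament spacing | Particle size |
| Distortion | Shrinkage | Possible clumping |
| False conclusion | Tighter packing | Enlarged or fused organelles |

The specific warning comes from synaptosomes, which are isolated nerve terminals. Formaldehyde clumps them despite short, cold exposure and glycine, probably because some reactivity persists. The crosslinker EGS adds no visible clumping. Its benefit for mitochondria is plausible but untested, so begin with a pilot.

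Try 2–2.5 mM EGS for 10 minutes, followed by 50 mM glycine for 30 minutes at 4°C. Allow an hour on positively charged glass, which captures negatively charged synaptosomes without spinning, and confirm that mitochondria attach and stain. Their brightfield sizes should match those of an unfixed aliquot at equal density. That comparison misses existing aggregates, so limit pelleting and delays, and mix separately dyed aliquots before processing. Objects bearing both colours would suggest that you are sizing groups.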